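Voltage clamping frog eggs is meant to reveal whether an unfamiliar light-sensitive protein pumps ions. I read that a tag fused directly to its tail can abolish the current, possibly by obstructing the pump or its delivery to the surface. The general point is that a detection aid can manufacture a negative result.

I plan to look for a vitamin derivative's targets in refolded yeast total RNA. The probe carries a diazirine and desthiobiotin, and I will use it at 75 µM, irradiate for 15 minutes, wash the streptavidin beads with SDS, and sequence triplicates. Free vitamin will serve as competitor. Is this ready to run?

Not yet, since my handle is also aboard during the event I'm measuring, when it can block contacts or add them. My vitamin is the pump, and an empty hit list would be the missing current.

The known trouble in bacterial RNA, though, is extra capture, probably from weak tag or linker contacts made permanent by light. For yeast that is only a suspicion, but SDS couldn't remove such adducts. Inserting a trafficking signal can rescue the pump, whereas a spacer here might itself stick.

Preinstalled desthiobiotin can bury a target despite successful competition. I'll crosslink an alkyne version and click the tag on afterwards, allowing for about half the material to be lost. I'll sequence against a matched ligand-free alkyne probe. Comparing ligand-free versions of both designs by qPCR should show whether pretagging raises background in yeast.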